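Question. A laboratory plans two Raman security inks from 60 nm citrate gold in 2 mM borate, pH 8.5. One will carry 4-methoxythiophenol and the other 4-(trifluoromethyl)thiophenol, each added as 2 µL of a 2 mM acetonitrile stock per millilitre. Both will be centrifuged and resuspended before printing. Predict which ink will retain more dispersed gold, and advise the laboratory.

Model answer. The organic solvent might attract suspicion, but it makes up only 0.2% of either mixture. What matters more is that the marker and the stabilizer compete for one surface. An electrostatically stabilized sol survives such competition only if enough charge remains to prevent sticking, and pelleting tests this severely by forcing particles together.

Both thiols displace citrate, so the better ink will be the one left more negative. For this system, that is known to follow the Hammett constant rather than hydrophilicity. Trifluoromethyl is hydrophobic but electron-withdrawing (σp 0.54), and its ink will stay dispersed. Methoxy is polar but electron-donating (−0.27), and its ink will lose roughly 80% of its absorbance on centrifugation, wasting most of the gold. Withdrawing groups probably help by lowering the thiol's pKa so that more binds as thiolate, although this is unproven.

The laboratory should draw its markers from those with strongly positive σp, and only afterwards select for distinct codes. It can keep trifluoromethyl and replace methoxy with cyano (0.66), whose 2225 cm⁻¹ band is easily recognised. Hydroxy or amino would make matters worse. Each ink should be judged after resuspension, against uncoated gold treated identically, and rejected if it shows a violet colour, black sediment or reduced absorbance near 539 nm.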